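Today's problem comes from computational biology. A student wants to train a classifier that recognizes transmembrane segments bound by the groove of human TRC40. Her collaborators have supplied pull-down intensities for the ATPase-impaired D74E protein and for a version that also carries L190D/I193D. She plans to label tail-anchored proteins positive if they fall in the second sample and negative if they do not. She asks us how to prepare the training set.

These intensities arise because D74E holds on to clients, and each version of the groove collects whichever segments suit it. Two aspartates make the groove unsuitable for ordinary hydrophobic segments. Yet golgins with a central transmembrane histidine stay bound or become enriched, perhaps because of the new negative patch. Her rule would label them all negative, and the classifier could learn that histidine prevents groove binding.

So she needs a third label, unresolved. She should divide each client signal by its bait signal, compare with D74E, and label confirmed losses positive. Retained and enriched proteins stay out of training for now. She should inspect their segments for central histidines and ignore whether they have backup pathways, which says little about binding.

Then she should request a D74E/L190K/I193K pull-down. Retained proteins that drop with lysines become probable positives. Those that persist with both charges are candidates for another binding mode.

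Only a few related golgins support the histidine pattern. Before building it into the model as a cause, she should have that residue mutated and binding retested.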